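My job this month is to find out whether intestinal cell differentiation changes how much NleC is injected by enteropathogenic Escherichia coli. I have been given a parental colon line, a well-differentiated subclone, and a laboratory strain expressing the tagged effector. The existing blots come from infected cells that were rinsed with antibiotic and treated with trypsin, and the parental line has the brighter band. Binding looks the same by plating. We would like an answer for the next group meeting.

Above all, I must count the bacteria inside each line separately from those on its surface. I think of this organism as extracellular, but equal binding tells me nothing about entry, which could differ severalfold. Trypsin will miss NleC inside engulfed bacteria, along with any they secrete there. Normalizing to our plate counts would not help, since both populations form colonies.

First, I will run chamber slides beside a fresh blot, keeping medium, dose, and timing identical. I will also take an early slide, before any rounding.

Second, I will put antibody against the bacterial surface on intact cells. After that I will fix, permeabilize, and stain every bacterium in a different color, adding stains for the tag and actin. A bacterium that missed the first antibody counts as internal.

Third, I will record both numbers for some 150 cells per condition, drawn from independent experiments. Tag clustered around internal bacteria would hint that they secrete from within.

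Fourth, I will divide parental values by subclone values for NleC, internal counts, and external counts. If NleC follows the internal ratio, uptake is my suspect. Expressing signal per external bacterium would not subtract that contribution.

Fifth, any other strain or treatment gets its own blot and slides, because effectors can change uptake. I will plot NleC against internal counts and look for the band difference to vanish wherever uptake evens out.

Sixth, I will blot for cleavage of p65, a host substrate of NleC. More cleavage in the fainter line would warn me that brightness may not reflect effector reaching its target.

If signal follows entry, I will present greater cell-associated NleC accompanying greater internalization. If entry is rare or equal, I can reasonably propose differing injection. Support for this concern is narrow and correlative, so I must test it in our cells and cannot borrow a correction factor. Even then, I will not know how much NleC stays within bacteria, or whether surface injection also differs.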